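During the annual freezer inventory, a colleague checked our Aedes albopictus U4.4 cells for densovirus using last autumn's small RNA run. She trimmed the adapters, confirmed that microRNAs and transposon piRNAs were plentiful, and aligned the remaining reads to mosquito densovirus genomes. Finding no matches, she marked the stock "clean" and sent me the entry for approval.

Her alignment is reasonable, but the entry should read "undetermined; no viral small RNAs detected." Densovirus can persist in a mosquito stock that yields no viral small RNAs, even while an infected sister stock yields many. Evidence for this is limited, but her quality checks cannot rule it out, and neither would resequencing. She should thaw a vial, extract DNA and run PCR for two viral regions and a ribosomal protein gene, with positive and no-template controls. Confirmed viral products mean infection. If both regions are negative and the controls work, I will approve "virus not detected."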